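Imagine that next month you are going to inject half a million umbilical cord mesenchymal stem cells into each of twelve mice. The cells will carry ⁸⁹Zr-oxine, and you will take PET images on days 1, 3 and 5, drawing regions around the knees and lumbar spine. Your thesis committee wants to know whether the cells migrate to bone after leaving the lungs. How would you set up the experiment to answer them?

Zirconium does not all stay in the cells you put it in. It escapes, circulates and lodges in bone, so those knees and spines will glow within days even without migration. Deferoxamine clears almost all of that false signal by about day three. Give your main group 50 mg/kg into muscle, half an hour before the cells and then three times a day until imaging ends. Leave the remaining mice unchelated for comparison. Then take your committee the chelated images, and call the remaining uptake homing only where an independent donor cell count supports it.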